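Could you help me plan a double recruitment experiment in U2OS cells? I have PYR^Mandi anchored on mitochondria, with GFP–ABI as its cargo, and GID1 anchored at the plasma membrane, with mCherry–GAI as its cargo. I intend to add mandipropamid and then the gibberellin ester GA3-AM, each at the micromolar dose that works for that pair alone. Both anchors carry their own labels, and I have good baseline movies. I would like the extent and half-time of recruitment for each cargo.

Go ahead with your established doses. Combining inducers calls for extra titration when their receptors are related. For instance, PYR^Mandi was made from an abscisic acid receptor and is still weakly activated by micromolar ABA-AM. Your second compound, however, is a gibberellin acting through the unrelated receptor GID1, and the gibberellin and mandipropamid systems are orthogonal. You can attribute each cargo's movement to its own ligand.

1. Record a few minutes of baseline, add mandipropamid, and image until the mitochondrial GFP signal levels off.
2. Add GA3-AM and continue until mCherry levels off at the membrane.
3. Run the usual solvent control, and use singly labeled cells to correct spectral bleed-through.
4. Subtract background, then calculate R, the cargo intensity at its destination divided by its cytosolic intensity, for every frame.
5. Report the extent as plateau R minus baseline R. The half-time is the interval between adding the relevant ligand and reaching half of that change.

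Calculate both quantities cell by cell, and summarize them across independent transfections.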